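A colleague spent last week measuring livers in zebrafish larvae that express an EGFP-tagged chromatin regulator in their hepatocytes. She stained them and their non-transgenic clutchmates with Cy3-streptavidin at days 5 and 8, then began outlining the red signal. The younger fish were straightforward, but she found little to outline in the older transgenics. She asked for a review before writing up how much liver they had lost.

Most people would keep tracing Cy3 for consistency. However, this stain depends on hepatocyte biotin and can disappear from transgenics alone while their livers remain. She should look for EGFP-positive liver in those older fish. Next, she should trace day 5 transgenics independently in both channels and confirm that the area ratio and its confidence interval lie near one, with no trend by size. If so, she can measure transgenics by EGFP and clutchmates by Cy3 throughout. Later agreement remains an assumption, so some older livers need an anatomical check.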